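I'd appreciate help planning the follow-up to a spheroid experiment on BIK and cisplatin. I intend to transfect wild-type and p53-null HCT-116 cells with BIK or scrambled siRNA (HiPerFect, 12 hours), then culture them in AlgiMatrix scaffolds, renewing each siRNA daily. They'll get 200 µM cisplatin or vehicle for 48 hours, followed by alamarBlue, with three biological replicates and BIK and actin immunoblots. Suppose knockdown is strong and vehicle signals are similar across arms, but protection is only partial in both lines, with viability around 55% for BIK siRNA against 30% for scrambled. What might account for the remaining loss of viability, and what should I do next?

Viability rises from 30% to 55%, so knockdown prevents about 25 of the 70 points lost, or roughly a third. If attributing the remainder to BIK-independent effects later proved wrong, the cause would have to be something the blots and vehicle wells missed.

One candidate is that repeated transfection alters spheroid assembly and hence drug sensitivity. However, the scrambled arm receives the same reagent and schedule, and vehicle signals are similar. BIK siRNA would have to change architecture specifically, without changing metabolic signal, and enough to nearly double the signal after cisplatin. That is unlikely, and brightfield images would be a sufficient check.

Another is that a bulk blot hides cells that retain BIK, particularly in spheroid cores. Explaining the whole remainder this way would require about two thirds of cells to behave as if untransfected. That fits poorly with strong knockdown established before assembly. Residual or drug-induced BIK could contribute a little, which blotting the cisplatin-treated samples would show.

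Finally, alamarBlue measures reducing capacity, so arrested or metabolically impaired cells lower the signal without dying. This could account for a real share of the remainder, because vehicle cells keep dividing for 48 hours. It affects how much of the loss is death, but leaves the partial protection intact.

The likeliest reading is that BIK contributes to the cisplatin response without requiring p53, while this high dose also causes arrest and death through other routes. These include other BH3-only proteins acting on BAX and BAK, and possibly necrosis. The next experiment should cross BIK knockdown with the caspase inhibitor Q-VD-OPh in both lines, at 200 µM and several lower doses, measuring cleaved caspase-3, live and dead cell counts, and alamarBlue. Further rescue would indicate remaining apoptosis and justify co-depleting NOXA, PUMA or BIM. Fewer cells without more death would indicate arrest, while death despite caspase inhibition would point to a caspase-independent route.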